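Two identical vector copies can sit in one circle of cloned DNA, separating two unrelated inserts. Short-read assembly collapses the copies, so genes from different organisms appear linked, and the clone's length can look perfectly normal. My note from this reading is that things recovered together needn't share an origin.

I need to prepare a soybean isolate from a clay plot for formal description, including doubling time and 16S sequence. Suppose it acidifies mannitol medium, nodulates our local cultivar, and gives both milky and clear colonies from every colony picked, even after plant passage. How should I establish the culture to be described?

I would be relying on a normal-looking object having one ancestor. But joined units are propagated together and get one name. My colony is the clone, and two bacteria could be its inserts. I might publish one's sequence beside the other's doubling time.

Persistent colony types can be separate organisms that streaking fails to part, probably because they clump, and nodules can carry both. Unlike the inserts, they may yield to detergent and shaking. I'll vortex one colony for five minutes at top speed in sodium deoxycholate, choosing from a dilute series a concentration that both survive. I'll dilution-plate, wait a week or longer, and test several of each type for true breeding and reproducible fingerprints. Distinct lines will get separate descriptions.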